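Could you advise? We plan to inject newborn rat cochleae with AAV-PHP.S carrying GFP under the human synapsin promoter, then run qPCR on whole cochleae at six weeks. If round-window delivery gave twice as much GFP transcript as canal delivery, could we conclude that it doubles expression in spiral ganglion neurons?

Your only evidence of cell identity is the promoter. Identifiers carried into unfamiliar tissue often capture populations that nobody tested them against. In mouse colon, for instance, the standard dendritic cell markers also collect certain macrophages, inflating the count.

Here, inner hair cells could supply some of the transcript, and a route favouring them would look falsely good for neurons.

In gerbils injected as neonates, this promoter fails to restrict AAV-PHP.S expression to neurons, and most inner hair cells can be positive. For rats that is a suspicion, so check it. Set aside ears from each route and cut roughly 220 µm sections perpendicular to the modiolus, preserving hair cell rows with their neurons. Counterstain both types and count their GFP-positive cells separately before calling the difference neuronal.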